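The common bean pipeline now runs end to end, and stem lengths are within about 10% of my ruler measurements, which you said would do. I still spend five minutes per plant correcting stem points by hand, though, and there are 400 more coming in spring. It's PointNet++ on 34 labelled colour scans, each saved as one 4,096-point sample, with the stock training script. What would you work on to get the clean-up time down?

I'd work on the sampling first. With 4,096 points for a whole bean plant, most land on leaves, leaving very few to describe thin stems and petiole junctions. Overlay a sample on the full scan for five troublesome plants. If the stem is sparse or broken where you usually make corrections, resolution is the likely limit.

Go back to the full scans, thin them to about 1 mm spacing, and cut overlapping blocks, starting around 10 cm across with 4,096 points each. Draw fresh samples every epoch and keep height above the pot as an input, so that each block retains some context. At prediction time, use the same blocks and average the overlaps. If only the small samples carry labels, transfer them by nearest neighbour and tidy the junctions once. For small plants, simply using 16,384 points per plant may be enough. Either way, check the stock grouping radii, as the smallest should be around one or two stem diameters after normalisation.

Next, add Dice loss or weight stems three to five times more than leaves, and augment with rotation about the vertical and mild colour changes. Start here if the stems look well sampled but still get labelled as leaf. If the errors are mostly petioles labelled as stem, more examples are the better bet. Any plants you've already corrected are free training data, so add those, favouring difficult ones and the ages you expect in spring.

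With only 34 plants, also try much heavier jitter than stock scripts use. Noise that visibly ruins organ shapes can improve stem labels, probably by stopping the network memorising positions. Compute normals first and feed them in with colour, then add fresh, unclipped Gaussian noise to the training coordinates only. Try standard deviations of 0, 2, 4, 8 and 12% of plant height, choosing by validation stem F1 over a few seeds. Keep the low settings in that search, since heavy jitter may hurt on small blocks or with coordinates alone.

Then automate the repetitive edits by relabelling small isolated stem patches and bridging short gaps along a path from the base. If tangled plants still defeat it, clicking the base and tip and tracing between them is quicker than painting points.

Compare versions by correction time on eight to ten plants kept out of training. Also check their lengths with no clean-up at all. If most are already within 10%, you can correct only the obvious failures and save much of those 33 hours straight away.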